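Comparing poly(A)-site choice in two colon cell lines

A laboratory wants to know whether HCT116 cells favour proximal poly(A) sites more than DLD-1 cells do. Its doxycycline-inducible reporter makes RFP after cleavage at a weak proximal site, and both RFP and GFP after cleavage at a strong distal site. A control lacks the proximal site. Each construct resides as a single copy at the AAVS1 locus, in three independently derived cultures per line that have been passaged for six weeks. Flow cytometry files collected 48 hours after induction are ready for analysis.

Before comparing lines, establish what kind of DNA the reporter is transcribed from. A transiently transfected plasmid can give similar readings in lines whose own genes use poly(A) sites differently, even while it responds properly to site strength and cleavage inhibitors. In that case, integrating the reporter, for example with piggyBac, can recover the difference.

Here the reporter is already in a chromosome, at AAVS1, and six weeks of growth will have diluted away the donor plasmid. Nothing needs rebuilding, and the files can be analysed in the ordinary way.

1. Gate on live single cells, and correct spectral overlap using single-colour controls.
2. Set the RFP-positive threshold for each line using its nonfluorescent parental cells. Do not require GFP positivity, because that would discard the cells with the most proximal cleavage.
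3. Confirm that GFP is generally measurable above background, so that the ratio reflects the reporter.
4. Calculate log2(RFP/GFP) for each gated cell, and take the median for each culture.
5. Average the control medians within each line, and subtract that value from each reporter median in the same line. This corrects for differences in how the lines translate the two proteins.
6. Subtract the mean corrected DLD-1 score from the mean corrected HCT116 score. Give a confidence interval using the three independent cultures per line as replicates. Individual cells are not replicates.

A positive difference means that HCT116 uses the reporter's proximal site more. One unit corresponds to a twofold difference in the corrected fluorescence ratio. A narrow interval around zero supports similar usage of this site, whereas a wide one leaves the question open.

As with any reporter, the conclusion concerns the sites tested. To extend it to the cells' own genes, compare its direction with endogenous isoform ratios from 3′-end sequencing or a multigene RT-qPCR panel.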